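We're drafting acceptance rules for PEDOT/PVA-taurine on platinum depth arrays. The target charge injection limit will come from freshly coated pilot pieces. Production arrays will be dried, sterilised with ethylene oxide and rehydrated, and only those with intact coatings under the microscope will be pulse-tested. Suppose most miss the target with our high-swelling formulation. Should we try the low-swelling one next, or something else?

Peeling is the natural worry with a swelling gel, but your microscope screen removes visibly detached coatings from this comparison. I'm more concerned that the standard and the product have different histories. When only the product undergoes a treatment, any normal cost of that treatment looks like poor manufacture.

Your pilot pieces skip drying and sterilisation, which together appear to lower the limit in both high- and low-swelling versions, by an unconfirmed mechanism. The target is therefore probably too high. Low swelling is preferable for keeping the coating attached, but you could switch and still reject sound batches.

Rebuild the target first. Soak pilot arrays in buffered saline for 24 hours and measure their limit at a fixed phase width, taking −0.6 V polarisation against Ag/AgCl as the endpoint. Send those same arrays through drying, sterilisation, aeration and full rehydration, then pulse them identically. Expect a drop, even if charge storage capacity seems untouched. Average the sites within each array, and set your pre-implant target and tolerances from the sterilised averages, separately for each formulation you use.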